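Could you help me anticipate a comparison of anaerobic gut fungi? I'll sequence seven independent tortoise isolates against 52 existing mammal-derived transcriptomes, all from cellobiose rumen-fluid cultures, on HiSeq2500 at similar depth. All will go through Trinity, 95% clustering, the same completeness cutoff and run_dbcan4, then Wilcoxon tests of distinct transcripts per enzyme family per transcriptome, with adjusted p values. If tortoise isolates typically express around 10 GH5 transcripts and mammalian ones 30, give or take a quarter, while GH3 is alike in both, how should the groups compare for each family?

Let's put the two GH5 distributions on the board. We have roughly 7.5 to 12.5 transcripts for a typical tortoise isolate and 22.5 to 37.5 for a mammalian one. Even if that quarter is a standard deviation, we expect almost no overlap.

Does seven against 52 distort this? It would if we pooled each group's repertoire, because 52 isolates offer more chances to find something. But we count within each transcriptome, so adding isolates sharpens the estimate without raising the typical count. Wilcoxon accommodates unequal sizes. We have 364 cross-group pairs, and nearly all should point the same way. Complete separation gives a z of about 4.3, or a two-sided p of roughly 0.00002 by the normal approximation, which survives adjustment over a few hundred families.

Next we ask whether new and existing datasets differ in how many transcripts they recover. Trinity counts depend on coverage, fragmentation and isoform splitting, and expression depends on substrate. Here we have matched the medium, platform, depth, assembly, clustering, completeness cutoff and annotation. Rumen-fluid batches and library preparation could leave modest differences, but they would have to remove two thirds of GH5 transcripts while sparing GH3. That is unlikely, and similar GH3 counts argue against a general recovery problem.

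Host also travels with fungal lineage. Independent isolates may still be close relatives, so the contrast could reflect ancestry. That leaves the measured difference intact, although it limits any claim that living in tortoises caused it.

We should therefore see GH5 about threefold lower in the tortoise isolates, with medians near 10 and 30 and a clearly significant adjusted p value. GH3 should overlap and show no significant difference, though seven isolates cannot exclude a small one. We would report this as fewer distinct GH5 transcripts expressed on cellobiose.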